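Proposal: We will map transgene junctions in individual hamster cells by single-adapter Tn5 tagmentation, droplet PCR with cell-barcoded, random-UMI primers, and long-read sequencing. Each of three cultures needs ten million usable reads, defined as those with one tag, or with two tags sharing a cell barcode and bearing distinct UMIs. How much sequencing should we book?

Review: The budget depends on a definition that presumes each end is labelled separately. Ends that can anneal to each other may instead pass a label across by self-templated extension. Your lone adapter makes this possible, and strands probably acquire their second UMI by copying their first. Your definition would exclude about half of the good reads, so you would book roughly twice the sequencing needed.

Most dual-barcode reads should carry one UMI twice, around 80% on the limited evidence of one platform. Count these as usable, since they are normal products whose paired tags can correct each other's errors. Run a shallow pilot, and measure the fraction retained when matched, unmatched and single-barcode reads are all included. Divide thirty million by that fraction to get the number of raw reads to book.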